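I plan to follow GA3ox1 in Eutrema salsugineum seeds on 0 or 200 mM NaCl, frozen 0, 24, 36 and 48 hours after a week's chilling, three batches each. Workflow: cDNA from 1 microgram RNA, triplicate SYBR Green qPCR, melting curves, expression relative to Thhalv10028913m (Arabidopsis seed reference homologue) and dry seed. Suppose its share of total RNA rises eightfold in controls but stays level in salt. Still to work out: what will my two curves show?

I'm taking the eightfold rise to be GA3ox1's share of total RNA. Each plotted value is GA3ox1 divided by the reference transcript, then divided by that same ratio in dry seed, so the shapes depend on how steadily the reference tracks total RNA.

Could the reference move enough to mislead me? Germinating seeds make new ribosomes and messages while salt-arrested seeds lag, and stability in Arabidopsis doesn't guarantee stability in Eutrema. However, erasing the control rise would take an eightfold increase in the reference too, or about three cycles. For the homologue of a gene chosen for steadiness in seeds, I'd expect much less, roughly a cycle or under. That could alter the fold change or tilt the salt curve, but would leave the contrast. Since every reaction starts from 1 microgram of RNA, the raw reference Cq values will reveal any large drift.

I also need to remember that time zero follows a week of moist chilling, which can itself induce GA3ox1. Dividing by dry seed rescales both curves by one constant, so they needn't start at 1, but their shapes are unaffected.

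I therefore expect the control curve to climb to about eight times its starting value, equivalent to a fall of roughly three cycles in delta Cq with efficient amplification, while the 200 mM curve stays approximately flat. The control would read about 8 and the salt about 1 on the dry-seed scale only if both began at the dry-seed level.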